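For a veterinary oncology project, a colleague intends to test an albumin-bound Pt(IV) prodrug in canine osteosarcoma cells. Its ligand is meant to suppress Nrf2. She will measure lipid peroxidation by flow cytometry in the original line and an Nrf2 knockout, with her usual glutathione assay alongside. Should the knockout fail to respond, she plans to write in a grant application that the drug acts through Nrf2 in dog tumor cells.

The design needs evidence that both lines get the same active dose. In human liver cancer cells, deleting Nrf2 can remove a Pt(IV) nanoparticle's peroxidation response although cisplatin remains effective, most likely because the reduction that frees the payloads slows down. That warrants a check with this species and carrier.

She should begin with vehicle, prodrug and free cisplatin side by side in both lines, keeping baseline values visible. Published findings conflict on knockout responses to cisplatin and on glutathione's role, which makes a local test necessary. Losing both responses would suggest a saturated assay or general resistance.

Most important, she should sample each line over time for total cellular platinum, and quantify unreduced prodrug and released ligand by liquid chromatography–mass spectrometry. Her glutathione assay provides only background, whatever it reads, since cells can use protein cysteines for this reduction.

She should add these measurements, correct any shortfall in active-drug exposure, and describe action through Nrf2 as a hypothesis until the lines have been compared on equal terms.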